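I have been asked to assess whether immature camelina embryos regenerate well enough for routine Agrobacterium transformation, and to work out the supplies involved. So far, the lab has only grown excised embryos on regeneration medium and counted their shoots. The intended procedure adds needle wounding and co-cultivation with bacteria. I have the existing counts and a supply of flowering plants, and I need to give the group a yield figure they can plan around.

My instinct is to treat those counts as the most we could get and subtract something for damage. With this tissue, that could be wrong by a wide margin. Pricking can roughly double shoot formation, and inoculating after pricking can more than double it again, so untreated embryos might show only a fifth of the working yield. Adding bacteria to intact embryos would probably reveal nothing. Above all, I need dishes that get both treatments.

I will collect mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination and give them three days of pre-culture. I want all four combinations of pricking and inoculation, plus a pricked group given mock inoculum, with no fewer than three dishes of 20 apiece.

Right before inoculating, I will make three to five punctures in the hypocotyl with a 0.3 mm needle. The embryos then go into Agrobacterium at OD600 0.3–0.6 containing 150 µM acetosyringone. I will hold a 450 mbar vacuum for three minutes, vent slowly, leave them twelve minutes, and blot. Co-cultivation takes 48 dark hours at 21°C.

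Next come four weeks of shoot initiation, two of elongation, and four of rooting. Even the controls get 150 mg/L Timentin, and I will leave out hygromycin because selection would obscure regeneration capacity.

Each dish gives me one replicate value of adventitious shoots per starting embryo. I will check whether the gain from inoculation is larger with pricking, then multiply the combined yield by our planned embryo number. Meanwhile, I can budget about three shoots each and recount at elongation before making rooting medium.

The effect is not well established, and media or handling could be responsible, which my mock group will test. I will remeasure if we change genotype, strain, or explant. Transgenic recovery under selection needs a separate figure without this boost, and I will screen every plant by PCR because most survivors may be negative.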